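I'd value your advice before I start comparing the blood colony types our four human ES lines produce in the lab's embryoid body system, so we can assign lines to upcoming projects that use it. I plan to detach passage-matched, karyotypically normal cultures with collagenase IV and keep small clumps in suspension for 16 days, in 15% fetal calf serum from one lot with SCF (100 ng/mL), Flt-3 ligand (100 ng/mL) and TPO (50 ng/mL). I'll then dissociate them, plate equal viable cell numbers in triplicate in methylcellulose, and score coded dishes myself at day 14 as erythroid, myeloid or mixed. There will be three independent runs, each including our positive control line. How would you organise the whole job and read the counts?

My first thought is that a line could look erythroid-leaning simply because of how it responds to this serum lot and cytokine mix. That would matter if you wanted to claim an intrinsic bias, or to predict behaviour in another protocol. But your projects will use this same system, so its response to these conditions is exactly what you need to measure. There's no need to add other differentiation methods.

For the organisation, I'd put all four lines and the positive control in every run, keep clump size similar, and stagger runs so that scoring is manageable. Fix your colony definitions and the acceptable control performance beforehand, and have someone else code the dishes. Record viable cell yield at day 16 too, since a line can give frequent colonies but few cells.

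Then there's what counts as a replicate. The triplicates mostly capture plating and counting variation, so average them, leaving three independent values per line. Express each colony type per number of cells plated and as a fraction of all colonies. Compare lines within each run, because whole runs can be good or poor, and give little weight to fractions based on a handful of colonies.

So go ahead as planned. Give each project the line that yields the most of its required colony type consistently across the three runs, and where rankings swap or differences are within run-to-run scatter, choose on ease of culture.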